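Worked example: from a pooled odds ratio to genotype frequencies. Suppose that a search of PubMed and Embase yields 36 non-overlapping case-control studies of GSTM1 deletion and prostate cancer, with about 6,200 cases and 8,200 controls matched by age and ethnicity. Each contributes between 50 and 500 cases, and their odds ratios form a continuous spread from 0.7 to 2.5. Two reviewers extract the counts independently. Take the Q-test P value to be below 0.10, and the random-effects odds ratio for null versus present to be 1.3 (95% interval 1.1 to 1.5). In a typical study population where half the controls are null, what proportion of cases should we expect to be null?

Let's start with what the odds ratio multiplies. If half the controls are null, their odds are 1 to 1. We multiply by 1.3 to get the odds in cases, then convert back to a proportion: 1.3/2.3, or 56.5%. We need no rare-disease assumption for this step.

Before accepting that, we should look at how the counts were made. A null genotype is often scored as a missing PCR band, so heparin from a collection tube, formalin damage in archived tissue or DNA degraded in storage could mimic a deletion. Two reviewers would faithfully copy the same error. To create our whole effect, about 13% of GSTM1-positive cases would have to be miscalled, with no such failures in controls. These assays normally co-amplify a control gene, so that failed reactions are rejected, and nothing here suggests that cases and controls were handled differently across 36 studies. An error that large and one-sided is unlikely.

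We might also worry about the Q test, which suggests that the true effect varies among studies. However, the odds ratios form a continuous spread, no study supplies more than about 8% of cases, and small studies scatter considerably by chance. We have no sign of separate clusters or a dominant study that would make the average misleading. The random-effects estimate is a reasonable centre, although its interval describes the average effect, and an individual population could fall outside it.

So we should expect about 57% of cases to be null, against 50% of controls. Converting the interval limits in the same way gives 1.1/2.1 and 1.5/2.5, or about 52% to 60%, for that typical proportion.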